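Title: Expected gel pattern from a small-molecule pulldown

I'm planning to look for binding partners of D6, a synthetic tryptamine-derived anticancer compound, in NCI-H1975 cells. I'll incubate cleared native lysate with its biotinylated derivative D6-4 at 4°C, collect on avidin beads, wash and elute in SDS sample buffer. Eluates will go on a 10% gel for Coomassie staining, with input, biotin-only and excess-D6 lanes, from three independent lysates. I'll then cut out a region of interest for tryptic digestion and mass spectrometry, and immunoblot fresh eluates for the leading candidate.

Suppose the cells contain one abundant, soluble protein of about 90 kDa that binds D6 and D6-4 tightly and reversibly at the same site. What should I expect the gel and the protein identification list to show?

Let's start with whether we can see the protein. If we use roughly 1 mg of lysate and the target makes up 0.1 to 1%, we have 1 to 10 μg, or about 10 to 100 pmol. Coomassie needs roughly 0.1 μg, so 10% recovery gives us a visible band even at the low end. Tight binding and brief, cold washes make that plausible, and SDS will release the reversibly bound protein even if the probe stays on avidin.

Could we run out of bead capacity? As a rough example, 5 μM D6-4 in 0.5 ml is 2.5 nmol, comparable to the capacity of a few tens of microlitres of high-capacity avidin resin. A large excess of probe would fill the sites and leave most target in solution, so we should keep probe within the stated capacity. For competition, we add D6 first, at roughly 20 to 100 times the probe if solubility allows, because tight complexes exchange slowly in the cold.

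We should also consider proteins binding avidin, biotin or the resin. Endogenous biotinylated carboxylases, including subunits near 75 to 80 and 130 kDa, will be captured along with some sticky proteins. To fool us, they would have to be enriched by D6-4 over biotin alone and also be displaced by free D6. Ordinary bead binders won't do both, and they are unlikely to hide an abundant target.

So we expect a clear band near 90 kDa with D6-4, weak or absent with biotin alone and strongly reduced by excess D6, against shared background bands and a crowded input lane. The excised region should yield the target at or near the top of the list, with high peptide coverage. Because mass spectrometry is far more sensitive than Coomassie, we will probably also see tens of comigrating proteins and keratins, which are not evidence of further targets. The immunoblot should reproduce the enrichment and competition.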